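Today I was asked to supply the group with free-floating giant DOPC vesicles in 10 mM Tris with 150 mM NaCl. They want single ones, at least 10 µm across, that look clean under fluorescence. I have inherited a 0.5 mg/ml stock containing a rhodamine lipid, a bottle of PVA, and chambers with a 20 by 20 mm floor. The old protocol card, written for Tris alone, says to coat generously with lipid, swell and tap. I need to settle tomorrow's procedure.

I can't simply add salt and follow the card. In Tris alone, vesicles grow as closed, separate spheres, so a tap is enough. With this much NaCl I should expect a carpet of hemispheres fixed to the film, and tapping would hand me bunches of touching rings. The two changes that matter most are therefore to lay down little lipid and to harvest with a soft flow.

Could I break up bunches by sonication? Even a few seconds would leave smaller vesicles with tubules inside and debris outside. Electroformation is no easy escape either, since few vesicles detach in saline.

I'll begin by plasma cleaning the glass and spin coating it with 5% PVA, checking that our bottle has a molecular weight near 145,000. It then dries for 30 minutes at 50°C.

For the lipid, I'm aiming at 1.3 µg/cm². My floor is 4 cm², so I need 1.3 × 4 ÷ 0.5 = 10.4 µl. I must spread it evenly, or the thick patches will be crowded anyway. Next come at least two hours of vacuum and about an hour under 1 ml of buffer at room temperature. Meanwhile, I'll give the viewing chamber five minutes with 3 mg/ml beta-casein so the vesicles don't burst on its glass.

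Before collecting, I'll focus at the PVA and a few micrometers up to tell packed domes from separate spheres, taking care not to bump the stage. Then I'll slowly pipette 200 µl up and down just clear of the surface and carry the suspension over in a cut tip.

What I see after transfer decides whether it worked, and I'm hoping for unblemished singles of around 10–100 µm. The loading rests on qualitative images with no measured yield, so I may have to tune it. If I get bunches, I'll deposit less. If I get small vesicles or tubules, I'll use a lighter hand.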